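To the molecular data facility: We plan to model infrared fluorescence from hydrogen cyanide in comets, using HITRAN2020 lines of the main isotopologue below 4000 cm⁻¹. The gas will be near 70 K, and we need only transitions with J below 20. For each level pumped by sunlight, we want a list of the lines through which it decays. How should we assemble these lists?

Missing high-J lines are the usual worry, but your cold gas doesn't call for them. What concerns us is that you will be sorting records by a description that someone else attached. Wherever such a description is wrong, accurate numbers land in the wrong group without any warning.

Your groups are upper levels, inferred from the P/Q/R branch. A wrong letter takes a decay route from one level and gives it to another, distorting the predicted emission from both.

In this release, roughly 40% of that isotopologue's fully assigned lines have the wrong branch, for unknown reasons, although positions, intensities and lower states are intact. So find the parent list through the reference codes, and pair lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, ignoring branch, upper J and upper parity. Where labels disagree, choose the allowed upper level whose trusted energy equals the lower energy plus the wavenumber. Correct branch and parity, keep the originals, and then build your decay lists.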